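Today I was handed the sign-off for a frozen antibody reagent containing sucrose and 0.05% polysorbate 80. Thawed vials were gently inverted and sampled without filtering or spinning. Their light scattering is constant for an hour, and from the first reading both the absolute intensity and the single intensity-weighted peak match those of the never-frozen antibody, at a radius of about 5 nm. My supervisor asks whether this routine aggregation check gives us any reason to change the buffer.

A constant signal after thawing would mislead me if aggregates had formed in the freezer and then stopped growing. In that case I would expect large particles in the first reading, or an intensity that differed from the unfrozen sample. I would then have to centrifuge and measure how much protein remained.

These vials start at the never-frozen intensity and radius. The distribution is weighted by intensity, so even a small mass of large aggregates would stand out. Nothing was filtered away, the vials were mixed, and a substantial loss to settling would have lowered the signal. There is no population of stalled aggregates behind this line.

I can therefore do the ordinary sign-off. I will overlay the thawed and reference traces, record their intensities and radii, and report no detectable aggregation after this freezing cycle. The modest polysorbate concentration is no reason for doubt, as it lies in the usual range for that surfactant. I will tell my supervisor to keep the buffer, with my conclusion limited to aggregation, which is what was asked.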